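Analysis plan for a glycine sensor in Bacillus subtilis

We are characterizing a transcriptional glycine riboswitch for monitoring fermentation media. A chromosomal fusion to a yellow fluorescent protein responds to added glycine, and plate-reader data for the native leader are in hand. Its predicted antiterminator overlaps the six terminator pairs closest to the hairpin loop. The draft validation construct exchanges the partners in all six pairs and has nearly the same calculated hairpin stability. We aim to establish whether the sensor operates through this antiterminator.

The six exchanged pairs sit at the loop end of the terminator, where as few as four can increase readthrough. Unchanged pairing, GC content, U-tract and calculated stability do not guarantee function, so the draft construct might be bright even with its antiterminator destroyed. We will interpret no mutant until its terminator has been measured separately.

Constructs. After confirming which bases belong to both structures, we will make cumulative exchanges of one through six pairs from each end of the overlap. Small mutants take priority, and no size will be omitted. Every leader, including the native one, will have a companion at the same locus that lacks the aptamer region and the antiterminator's upstream strand. Disrupting the U-tract would not explain unexpected brightness and will not replace these companions.

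Measurements. Independent cultures of complete sensors will be read with and without added glycine, alongside the companions, reporter-free cells and a matched reporter lacking a terminator. Using density-normalized fluorescence, we will calculate readthrough as (companion − reporter-free)/(no-terminator − reporter-free).

Eligibility. A mutant enters the mechanistic analysis only if its companion stays close to the native companion. Any difference must be comparable to replicate variation and small relative to the sensor's dynamic range.

Interpretation. An eligible mutant that is dim in both media supports loss of antitermination. One that is bright in both suggests an unplanned fold involving upstream sequence. A bright mutant with a leaky companion will be classified as terminator damage and will not count against the model. Our conclusion will rest on the smallest eligible locked-off mutants, with agreement checked between the two directions.

Limits. The usable range may be only two or three exchanges, but that expectation comes from one terminator in E. coli, and the cause of the damage is unknown. Our companions will define the range in Bacillus. If none exists, we will mutate the upstream antiterminator strand at positions the aptamer can spare.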